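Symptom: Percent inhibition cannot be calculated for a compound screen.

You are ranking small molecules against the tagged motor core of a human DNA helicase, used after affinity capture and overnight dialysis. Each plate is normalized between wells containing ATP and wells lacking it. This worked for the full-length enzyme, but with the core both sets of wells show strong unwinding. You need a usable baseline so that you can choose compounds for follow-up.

Switching to enzyme-free blanks could hide the cause: the core may have retained nucleotide through dialysis, even though full-length enzyme did not. Your baseline wells would then contain fuel.

Measure both proteins' A260/A280 against dialysis buffer. Near 1 suggests bound material, while 0.6 is typical of clean protein. Redialyze the core toward 0.6, then compare equal concentrations of old and new stock with and without ATP. This explanation rests on little evidence, so require restored ATP dependence before rescreening with that stock. If background remains, investigate nucleases and passive melting.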